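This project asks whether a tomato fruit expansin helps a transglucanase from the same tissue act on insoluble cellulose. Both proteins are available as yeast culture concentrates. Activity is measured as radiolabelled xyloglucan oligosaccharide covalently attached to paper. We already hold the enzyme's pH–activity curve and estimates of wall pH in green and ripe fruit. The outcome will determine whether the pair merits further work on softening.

Estimate the expansin effect separately at several pH values, beginning with the first experiment. Include the enzyme's optimum, a measurably active value on either side, and the wall pH of green and ripe fruit. A comparison confined to the optimum could wrongly eliminate this pair. For example, the bacterial expansin EXLX1 barely helps hetero-trans-β-glucanase at its optimum of 5.5, yet helps most at 4.5 and moderately at 6–6.8. That precedent is narrow, so the tomato response must be located directly.

**Layout.** Cross pH with expansin presence and paper type (untreated or pretreated with 6 M NaOH), using at least three replicates. Verify pH in scaled-up mixtures containing both protein storage buffers. Select an enzyme dose and stopping time that give linear incorporation throughout the range, using time courses of up to 24 hours.

**Reactions.** Wet 20 mg paper with 20 µL of matched buffer, with or without 0.4 µg expansin. Start with 10 µL containing enzyme, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin. Hold at 22°C, then stop with formic acid. Wearing face protection, extract the paper in alkali-resistant vessels with 6 M NaOH for 12 hours at 20°C and an hour at 100°C. Count after overnight rinsing in running water and drying.

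**Estimates.** Correct for inactivated-enzyme blanks. For every pH and paper, tabulate the rate with expansin both divided by and minus the rate without it. The subtraction guards against ratios inflated by weak baseline activity.

**Confirmation.** At a responsive pH, require increasing stimulation over 0, 0.4 and 0.8 µg expansin and no product without enzyme. Require persistence in excess albumin, which argues against mere blocking of adsorption, and loss of stimulation with soluble xyloglucan replacing paper.

A positive result will justify further work but will not demonstrate cooperation inside fruit.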